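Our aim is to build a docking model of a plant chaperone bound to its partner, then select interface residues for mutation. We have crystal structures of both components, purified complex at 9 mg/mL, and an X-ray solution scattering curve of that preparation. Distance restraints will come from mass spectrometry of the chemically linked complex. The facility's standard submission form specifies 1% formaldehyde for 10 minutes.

We will replace that treatment, which can aggregate purified complexes within 10 minutes and send us mutating false interfaces. We will use fresh BS³ (1 mM, 30 minutes, amine-free buffer, pH 7.4), quenched with 50 mM Tris, pH 8. Scattering generally survives 1-10 mM BS³ for an hour, whereas our fallback, 0.1% formaldehyde, allows about 20 minutes. Damaged samples still yield mostly plausible links, and these limits come from few proteins. Docking will therefore proceed only if background-subtracted treated and untreated curves agree, especially below q = 0.5 nm⁻¹.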